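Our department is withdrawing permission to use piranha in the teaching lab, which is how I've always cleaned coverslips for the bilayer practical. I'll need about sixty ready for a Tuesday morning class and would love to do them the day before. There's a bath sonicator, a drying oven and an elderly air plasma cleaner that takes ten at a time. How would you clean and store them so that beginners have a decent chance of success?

I'd wash them in detergent on Monday and plasma treat them on Tuesday morning. That combination makes good bilayers, but the plasma's effect fades over hours, so it should come last.

Load about seventy coverslips into racks, allowing for breakages. Sonicate in 2% Hellmanex or a similar alkaline glass detergent for 20–30 minutes at 40–50°C. Rinse in at least five changes of ultrapure water, sonicate for ten minutes in fresh water and rinse again, since leftover detergent ruins bilayers. Dry at about 100°C in a clean oven and store the racks in covered glass containers.

On Tuesday, give each batch three to five minutes of plasma, allowing an hour or so overall with pumping. Aim to use them within two hours. Test the elderly cleaner on a spare: a water drop should spread flat immediately. If it beads, check the door seal and treat for longer.

If the morning is too tight, plasma treat on Monday and store them submerged in ultrapure water, blowing them dry just before use. Should the cleaner fail, the detergent wash followed by wet storage usually works too.

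Try your chosen routine the week before with the class vesicles, including the overnight wait. Have students handle the glass with tweezers and always leave liquid over the bilayer when rinsing, as letting it meet air is the classic beginner's mistake.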